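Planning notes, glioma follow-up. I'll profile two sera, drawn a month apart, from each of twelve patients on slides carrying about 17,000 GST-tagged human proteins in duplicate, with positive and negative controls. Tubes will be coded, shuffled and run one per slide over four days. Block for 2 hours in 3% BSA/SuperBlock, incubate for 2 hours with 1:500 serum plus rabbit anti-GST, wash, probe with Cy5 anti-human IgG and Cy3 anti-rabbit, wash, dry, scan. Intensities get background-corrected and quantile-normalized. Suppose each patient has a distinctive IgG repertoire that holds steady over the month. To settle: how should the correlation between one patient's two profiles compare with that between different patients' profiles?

The signal begins as serum IgG. Dilution to 1:500 leaves rare or weak antibodies below detection, and some antibodies will bind albumin in the buffer or find no correctly folded target on the slide. Washing removes further weak binders. These losses follow the properties of each antibody, so the same subset should survive from both of a patient's draws. They would erase individuality only if almost no distinctive reactivity remained, which is unlikely across 17,000 proteins.

IgG can also end up in the wrong place. Human antibodies against GST or rabbit immunoglobulin could bind across the array, and the Cy5 secondary could recognize the rabbit anti-GST. Either would add a pattern that follows the amount of printed protein and is shared between patients, as is nonspecific binding to sticky spots. This raises the correlation between unrelated sera. To hide the difference, however, it would have to swamp the individual signals until they were comparable to slide noise. With a suitably cross-adsorbed secondary, that is unlikely, and strong individual reactivities should stand well above it. Rabbit antibody bound to the tag should otherwise leave most target epitopes accessible.

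Bound IgG finally becomes Cy5 intensity, which can fade during drying and vary between days. Shuffling prevents those effects from systematically following patient identity, and separate slides prevent leakage between sera. Quantile normalization discards differences in overall brightness and distribution, but preserves which proteins rank highest in each sample, where the individual signature lies.

A patient's two profiles should therefore correlate more strongly than profiles from different patients, with most or all samples matching their own partner best. Between-patient correlations may still be substantial because of the shared background. The informative result is the gap between the 12 within-patient correlations and the between-patient ones, calculated from Cy5 with control spots excluded.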